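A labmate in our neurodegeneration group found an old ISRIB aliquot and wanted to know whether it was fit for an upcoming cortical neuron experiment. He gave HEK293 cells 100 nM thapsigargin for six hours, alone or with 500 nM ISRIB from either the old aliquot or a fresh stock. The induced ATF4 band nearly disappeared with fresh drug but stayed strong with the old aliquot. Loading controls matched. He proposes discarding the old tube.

How well ATF4 reports ISRIB activity depends on the cell type. In primary rat cortical neurons at these doses, working ISRIB can leave ATF4 nearly intact while partly restoring translation, even though a PERK inhibitor suppresses ATF4. A strong band from those cells would be poor grounds for discarding anything.

His lysates, however, came from HEK293 cells, where ISRIB is expected to block ATF4 induction. The fresh stock did so in the same run. The ordinary reading is therefore right: the old aliquot is not delivering enough active drug.

He should discard it, record the blot, and use the fresh stock. If he wants a number for the record, he can normalize the bands to loading and calculate (thapsigargin − thapsigargin with ISRIB)/(thapsigargin − vehicle) for each tube. This decision needs no translation assay or cell-type staining.

When he moves on to neurons, he should check both translation and ATF4, since the evidence for their separation is slim and varies among labs.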